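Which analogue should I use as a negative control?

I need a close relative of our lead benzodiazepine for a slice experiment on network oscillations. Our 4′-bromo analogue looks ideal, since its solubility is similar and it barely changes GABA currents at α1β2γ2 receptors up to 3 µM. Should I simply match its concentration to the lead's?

First establish that it is inert. With a 4′ halogen especially, benzodiazepine-site potentiation may offset inhibition elsewhere, and that balance might not hold in slices.

Repeat the 1–3000 nM curve at EC10 GABA with and without 3 µM flumazenil. Divide currents recorded with flumazenil by the GABA-plus-flumazenil baseline, correcting for rundown. If that ratio falls with concentration and its plateau's confidence interval excludes 1 across at least four independent experiments, choose another control. Evidence for such masking is sparse, so let the recording decide rather than the bromine.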